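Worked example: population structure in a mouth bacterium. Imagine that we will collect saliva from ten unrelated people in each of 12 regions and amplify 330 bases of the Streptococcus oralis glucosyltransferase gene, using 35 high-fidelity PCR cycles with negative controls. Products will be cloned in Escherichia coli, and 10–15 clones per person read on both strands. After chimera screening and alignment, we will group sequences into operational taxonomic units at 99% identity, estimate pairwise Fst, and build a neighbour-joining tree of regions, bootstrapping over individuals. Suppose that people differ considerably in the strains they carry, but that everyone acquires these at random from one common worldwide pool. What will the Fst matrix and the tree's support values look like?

Each region is a random sample of ten people from the same pool, so regions differ only by chance. Clones from one mouth are correlated, which makes the person the effective sampling unit.

Could the 99% cutoff determine the outcome? It allows about three differences in 330 bases. Splitting more finely or coarsely would change the number of units and might reshuffle chance groupings, but strains are independent of geography at every resolution. No cutoff can create a true regional difference, so this choice leaves the expectation unchanged.

Pairwise Fst will be small and geographically patternless. Estimates that account for clustering within people will scatter around zero, some slightly negative, while pooling clones as independent observations will give modest positive values throughout. Neighbour joining will still draw a tree, but resampling individuals will keep rearranging it. Expect a nearly star-shaped tree with short internal branches and mostly low bootstrap support, generally below 50%, with an occasional higher value arising by chance.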